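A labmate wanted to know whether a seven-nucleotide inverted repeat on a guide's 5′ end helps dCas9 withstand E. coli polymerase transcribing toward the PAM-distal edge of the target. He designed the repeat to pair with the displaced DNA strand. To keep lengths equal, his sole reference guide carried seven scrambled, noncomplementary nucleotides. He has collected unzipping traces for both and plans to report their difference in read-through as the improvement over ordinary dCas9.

His reference is probably weaker than ordinary dCas9, so that difference would overstate the gain. A loose 5′ tail lets more polymerases through, apparently by giving the RNA–DNA hybrid a place to start peeling. His repeat should help because it bridges the bubble to the displaced strand. He should add an unmodified guide and run all three with identical chase time and GreB. Unmodified minus repeat read-through gives the real improvement. Scrambled minus unmodified gives the tail's cost, which is worth reporting because that effect has been little tested.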